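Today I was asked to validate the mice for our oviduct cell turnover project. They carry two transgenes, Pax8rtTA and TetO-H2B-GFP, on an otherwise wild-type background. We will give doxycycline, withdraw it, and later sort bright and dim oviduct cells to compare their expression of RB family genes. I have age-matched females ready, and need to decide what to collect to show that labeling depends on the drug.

I should run the ordinary comparison of treated and untreated oviducts, with uterus and kidney as secondary checks on the expression pattern.

Seeing Pax8rtTA next to RB did make me think about the thymus. When Pax8rtTA is paired with TetOCre, thymic epithelium can recombine without doxycycline despite a clean oviduct. If that permanently disables the RB family, the cells expand and the enlarged organ can kill the animal. For such a cross, I would insist on thymus from untreated mice.

But these animals have only the activator and a fluorescent histone. There is no Cre and no conditional cancer allele, and we are merely measuring RB family transcripts. Stray GFP in a distant organ would neither switch off growth control nor enter a sort made from dissected oviduct. I have no mutation whose sites of harm would lengthen my tissue list.

I'll put half the females on doxycycline, keep half on plain water, and collect both at the end of the pulse. Then I'll score GFP-positive cells as a fraction of oviduct epithelium using identical settings. If labeling is strong with treatment and negligible without it, we can start the chase.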